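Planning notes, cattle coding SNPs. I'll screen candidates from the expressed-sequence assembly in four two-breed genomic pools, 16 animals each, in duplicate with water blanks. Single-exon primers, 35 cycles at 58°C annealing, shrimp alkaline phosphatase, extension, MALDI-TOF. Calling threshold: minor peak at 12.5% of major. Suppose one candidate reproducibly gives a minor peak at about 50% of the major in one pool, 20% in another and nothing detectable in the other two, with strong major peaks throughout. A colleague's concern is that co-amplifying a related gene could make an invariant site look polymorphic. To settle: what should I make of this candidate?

It helps to follow one copy of your target through the tubes. It starts among 32 chromosome sets in a pool, and because both primers sit within one exon, it amplifies from genomic DNA as the assembly predicts. Over 35 cycles it competes with the other allele on nearly equal terms. Phosphatase then destroys leftover nucleotides and is heat inactivated, while the amplicon waits with its base unchanged. Finally it templates an extension product whose mass records that base.

A related gene could make the same journey if it matched the amplification and extension primers, so your colleague's concern is reasonable for coding sequence. But every animal would carry that gene, and a fixed difference should give a similar second peak in all four pools. Here it would have to supply a third of the signal in one pool and nothing detectable in two others, reproducibly and under identical conditions. The strong major peaks exclude failed reactions as the reason for those absences. A breed-specific duplication or a primer-site variant in a paralogue could do it, but that requires an extra coincidence and is much less likely than an ordinary SNP.

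Our molecule may also extend or ionize somewhat better than its counterpart, or come from an animal that contributed extra DNA. Those effects shift frequency estimates, but they would not create a peak half the height of the major from an absent allele.

I would treat this as a likely real SNP whose frequency differs among your pools, and take it forward. The ratios imply minor allele frequencies of roughly 33% and 17%, or about 11 and 5 of 32 chromosomes. Your threshold corresponds to about 11%, or three to four copies, so the negative pools could still contain a few. Genotyping individuals from the strongest pool would confirm segregation and show which of its two breeds carries the allele.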